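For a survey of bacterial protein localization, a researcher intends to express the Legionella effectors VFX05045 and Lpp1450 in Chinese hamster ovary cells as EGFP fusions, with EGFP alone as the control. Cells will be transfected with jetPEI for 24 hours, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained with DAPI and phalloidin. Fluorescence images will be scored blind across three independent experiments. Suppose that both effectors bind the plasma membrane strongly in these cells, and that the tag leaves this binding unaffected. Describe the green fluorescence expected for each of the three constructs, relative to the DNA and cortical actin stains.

The fluorescence reports where EGFP is, so cleavage of either fusion could separate the signal from the effector. Released EGFP is stable and would spread through the cytoplasm and nucleus. To conceal strong membrane binding, however, a large share of the fluorescent protein would have to be cleaved, because the intact fusion is concentrated in a thin layer. Nothing here suggests that much processing. Minor cleavage would only add a faint background, and an anti-GFP immunoblot could check any unexpectedly strong nuclear signal.

Triton could also remove membrane-bound protein by extracting lipids. Here it follows paraformaldehyde, which crosslinks proteins to their neighbours and to the cortex, so some dimming is more likely than loss of the pattern.

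Both EGFP-VFX05045 and EGFP-Lpp1450 should therefore outline transfected cells in green, including ruffles and protrusions. The outline should closely follow the phalloidin-stained cortex, since membrane and cortical actin are too close to resolve by ordinary light microscopy, and that overlap would not demonstrate actin binding. Neither fusion should concentrate in the DAPI-stained nucleus or systematically trace stress fibres. In flat CHO cells, the upper and lower membranes may give a sheet of green across the cell, including over the nucleus, so a confocal section through the middle will show the rim best. EGFP alone, at about 27 kDa, passes through nuclear pores and should appear diffuse throughout the cytoplasm and nucleus, overlapping DAPI and often looking somewhat brighter there, with no enrichment at the actin cortex.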